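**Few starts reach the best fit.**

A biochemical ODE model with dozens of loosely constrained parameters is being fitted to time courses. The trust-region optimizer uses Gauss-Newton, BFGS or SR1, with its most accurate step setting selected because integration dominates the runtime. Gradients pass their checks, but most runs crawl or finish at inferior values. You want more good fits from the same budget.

**Likely cause.** Solving the full subproblem exactly lets errors in the approximate Hessian steer the step. Gauss-Newton can linger on mediocre predictions, while SR1 can suggest negative curvature that does not help. This explanation rests on correlations.

**Fix.** Select the two-dimensional subspace solver, even if linear algebra is effectively free. It minimizes the same quadratic model within the same radius, but only over the plane spanned by the gradient and Newton direction. For an indefinite Hessian, the eigenvector of the most negative eigenvalue replaces the Newton direction. Retain plausible bounds, because loosening them usually makes matters worse.

**Confirm.** Experience elsewhere is mixed, so rerun identical starts under each setting. Count finishes within two negative log-likelihood units of the overall best, both as a total and per gradient evaluation, since early stopping can flatter the ratio. Log how often the Hessian is indefinite and how often the actual-to-predicted decrease lies between 0.25 and 0.75, leaving the radius unchanged. Restore the exact solver if it is clearly better.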